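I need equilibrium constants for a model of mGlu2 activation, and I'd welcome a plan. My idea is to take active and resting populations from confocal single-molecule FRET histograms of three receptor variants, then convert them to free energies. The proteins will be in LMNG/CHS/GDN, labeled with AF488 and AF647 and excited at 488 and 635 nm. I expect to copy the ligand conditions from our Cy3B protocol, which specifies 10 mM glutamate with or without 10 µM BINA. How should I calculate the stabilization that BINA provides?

Change the BINA dose to 1 µM before you collect anything. In detergent-solubilized mGlu2 samples, adding BINA raises the fluorescent background at 488 nm. The basis is working experience at the microscope, without a quantified comparison, but your free energies depend on populations, and those depend on bursts standing well above background. Added fluorescence scales roughly with dose, whereas binding saturates. At 1 µM you get usable histograms, and BINA still promotes full flytrap reorientation with saturating glutamate.

1. Block the wells with 1 mg/ml BSA for at least 1 hour.
2. Bring each variant to 30 to 100 pM in Tris-buffered salts at pH 7.4 containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN.
3. Add 10 mM glutamate, with or without 1 µM BINA. Use less of your existing stock, which helps whether the light comes from the compound, a contaminant or the solvent.
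4. Begin with 25 µW at 488 nm and 12 µW at 635 nm.
5. Accept bursts with at least 40 photons, no interphoton gap above 0.16 ms, and a stoichiometry between 0.3 and 0.7.
6. Fit the corrected histograms, and calculate K as the active area divided by the resting area.
7. Calculate the stabilization as ΔΔG = −RT ln(K with BINA / K without BINA). Where the resting population is too small to fit, report a bound.

Any part of the model that requires 10 µM should be measured with Cy3B or AF546 excited at 535 nm, and you should state the dose difference wherever you set those values beside these. For your three AF488 variants, collect the paired histograms and enter the results in the model as stabilization at 1 µM BINA.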